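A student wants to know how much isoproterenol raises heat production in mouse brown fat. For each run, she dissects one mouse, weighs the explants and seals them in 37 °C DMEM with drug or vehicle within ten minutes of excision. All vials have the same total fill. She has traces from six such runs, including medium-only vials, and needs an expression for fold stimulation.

Begin with what a vial records. Its power is the background, b, plus tissue mass, m, times output per gram, q. Thus P = b + mq, and the medium-only vials let us solve for q = (P − b)/m. Average this over a shared window after about 45 minutes of equilibration and before cumulative heat levels off.

Next, allow for handling. If tissue retains a fraction r of its basal output and a fraction s of its stimulated output, the observed fold change equals the fresh fold change multiplied by s/r.

That multiplier matters when brown fat waits for hours on ice. Even with preservation buffer and rewarming, r can approach one half while s stays near one, exaggerating the response. Explants facing a wait of up to six hours therefore belong in nutrient DMEM at 37 °C.

Her explants were sealed in warm medium within ten minutes. They are fresh tissue, so both fractions are effectively one and the ordinary calculation applies:

Fold stimulation = q(isoproterenol)/q(vehicle).

She should calculate this for each mouse and summarize across mice with a confidence interval. No storage control or correction is needed.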